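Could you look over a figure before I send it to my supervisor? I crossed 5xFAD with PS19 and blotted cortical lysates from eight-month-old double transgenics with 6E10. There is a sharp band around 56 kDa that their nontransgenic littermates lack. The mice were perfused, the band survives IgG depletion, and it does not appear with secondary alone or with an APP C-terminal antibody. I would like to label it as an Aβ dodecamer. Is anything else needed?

Run lysate from your PS19-only littermates beside the double transgenics before labelling that band. Brain expressing mutant human tau without human APP can give a 6E10 signal near 55 kDa. If the antibody is binding tau, the band would pass every check you describe, including absence from nontransgenic mice.

Match age, region and extraction, and add 5xFAD-only, nontransgenic and synthetic Aβ lanes. Probe one duplicate with secondary alone and another for total human tau. Trust a blank PS19 lane only if it contains at least as much tau as your samples.

Any band in that lane cannot be human Aβ. If it needs 6E10 and lines up with tau, leave your matching band out of Aβ totals until you identify it. Avoid subtracting one from the other, since tau levels may differ. Then see whether tau immunodepletion removes it relative to mock depletion, and whether Aβ40 or Aβ42 end-specific antibodies recover it.

The evidence is thin and tau is only the suspected source, so your band could still contain Aβ.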